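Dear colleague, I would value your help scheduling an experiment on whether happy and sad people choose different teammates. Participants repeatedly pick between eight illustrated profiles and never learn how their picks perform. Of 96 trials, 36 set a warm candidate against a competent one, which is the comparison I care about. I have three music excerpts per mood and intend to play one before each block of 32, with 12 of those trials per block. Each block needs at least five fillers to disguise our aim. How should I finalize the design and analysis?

The most valuable change is to move your warmth-versus-competence trials forward. Fresh music can restore mood ratings each time even as its effect on choices falls steeply, so your schedule may lose a third to a half of the effect.

1. Fill block one with 27 critical trials and your five fillers. Put the other nine at the start of block two. Secondary comparisons go afterward, where they will probably understate any mood effect.

2. Cost both schedules using R = Σ w_b × λ^(b−1). Here R is the pooled effect relative to block one, w_b is block b's share of critical trials, and λ is the fraction retained per block. Sample size scales roughly as 1/R². Assuming λ = 0.45, your even split gives R = 0.55 and about triples recruitment, whereas mine gives 0.86 and adds about a third. At λ = 0.7, the multipliers are about 1.9 and 1.2.

3. Use a pilot to decide whether the nine later trials remove enough noise to justify their dilution. Choose the schedule with the larger R/√(τ² + p(1−p)/n), where n counts critical trials, p is the average choice proportion, and τ² is the within-group variance of true choice proportions.

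4. Preregister the first-block group contrast as primary. If you keep the nine, counterbalance items across blocks and fit a mixed-effects logistic regression with group, block and their interaction. Code block one as zero so that the group coefficient estimates the initial effect. In any computational model, multiply the mood effect by λ^(b−1) and compare the fit with λ = 1.

5. Plot group differences in choices by block and by position within blocks. Ratings cannot show that the behavioral effect lasted.

These figures are planning guides based on thin evidence, and the cause of the decline is unknown. If your pilot shows a steady effect, an even spread is fine.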